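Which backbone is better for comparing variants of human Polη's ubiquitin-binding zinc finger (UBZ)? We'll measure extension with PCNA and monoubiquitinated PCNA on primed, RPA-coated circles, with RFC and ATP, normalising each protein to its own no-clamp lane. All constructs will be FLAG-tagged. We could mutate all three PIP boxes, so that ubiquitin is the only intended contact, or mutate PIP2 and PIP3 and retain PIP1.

Best answer: Unequal activity among preparations is the obvious worry, but normalising each to itself largely deals with it.

The riskier idea is stripping away every main contact with a partner to isolate a secondary one, while the partner remains on the substrate. Its presence may impose a penalty that the remaining contact cannot overcome. Loaded PCNA probably does this by hindering access to the primer end. In your first backbone even a normal UBZ would fail to stimulate, and you might classify functional variants as dead.

Keep PIP1. Polη with no PIP boxes extends less with either clamp than without one, because the UBZ needs at least one box to be of use. With PIP1 and a working UBZ, expect a marginal increase from PCNA and a clearer one from monoubiquitinated PCNA. That gap is your readout.

Start near 1 nM polymerase and 20 nM clamp trimer, and include normal and known inactive UBZ controls in the same backbone. If you also make the triple mutant, count reduced extension with both clamps as correct behaviour.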